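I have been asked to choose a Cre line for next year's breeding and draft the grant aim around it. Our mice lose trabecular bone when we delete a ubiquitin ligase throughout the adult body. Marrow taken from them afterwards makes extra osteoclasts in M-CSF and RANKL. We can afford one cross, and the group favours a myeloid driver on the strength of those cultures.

Choosing that driver assumes the ligase acts in the osteoclast lineage, and I cannot get that from these plates. The precursors spent weeks among mutant neighbours. Conditioning there could outlast isolation and produce every extra osteoclast, leaving us with a year of breeding aimed at the wrong cells.

Before ordering anything, I need the gene removed after the cells leave the mouse. I will grow macrophages from undosed floxed CreERt2 animals and their Cre-negative littermates. Half of each culture gets 300 nM 4-hydroxytamoxifen for 72 hours, and half gets vehicle. Once a blot confirms loss, I will differentiate them, including a submaximal RANKL dose. My estimate is the treatment difference with Cre minus the treatment difference without it.

If that reproduces the increase, the myeloid cross is justified. If its confidence interval sits near zero and excludes the earlier effect, I would lean towards an osteoblast-lineage driver, since those cells supply RANKL. That choice remains a hypothesis, because culture can miss roles in earlier progenitors. Meanwhile, the grant will leave the responsible cell type open.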